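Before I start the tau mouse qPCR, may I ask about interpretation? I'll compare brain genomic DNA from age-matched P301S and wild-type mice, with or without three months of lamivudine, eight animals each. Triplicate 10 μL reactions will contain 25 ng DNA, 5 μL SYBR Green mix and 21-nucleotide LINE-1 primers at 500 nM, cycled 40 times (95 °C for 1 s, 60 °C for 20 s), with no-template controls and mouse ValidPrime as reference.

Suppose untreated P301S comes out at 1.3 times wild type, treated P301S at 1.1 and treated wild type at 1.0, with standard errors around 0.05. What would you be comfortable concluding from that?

I'd be comfortable saying that P301S brains contain about 30% more LINE-1 DNA and that lamivudine reduces the excess, consistent with increased reverse transcription.

Taking those as standard errors across animals, each difference has an error of roughly 0.07. The genotype gap of 0.3 is about four times that, which is convincing, and the treatment drop of 0.2 is nearly three times, which is reasonably good. The remaining 0.1 is too small to distinguish partial from complete rescue. Wild type looks unaffected, though calling the drug effect specific to P301S needs the genotype-by-treatment interaction, which would be borderline at roughly 0.2 ± 0.1.

Could SYBR be counting primer dimers or stray products? Well, 25 ng is roughly 4,000 diploid genomes, each probably carrying thousands of amplifiable LINE-1 copies. With millions of templates, the signal will cross threshold very early, whereas dimers usually emerge around cycle 30 or later. An off-target product would need a similarly abundant template and would have to track both genotype and treatment. That's implausible, and your no-template controls will show how late any dimers appear, so it doesn't change my reading.

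I'd report the result as relative LINE-1 DNA content, since qPCR counts integrated copies and unintegrated cDNA alike. On those numbers, it rises in the tau mice, and lamivudine brings it back toward wild type.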